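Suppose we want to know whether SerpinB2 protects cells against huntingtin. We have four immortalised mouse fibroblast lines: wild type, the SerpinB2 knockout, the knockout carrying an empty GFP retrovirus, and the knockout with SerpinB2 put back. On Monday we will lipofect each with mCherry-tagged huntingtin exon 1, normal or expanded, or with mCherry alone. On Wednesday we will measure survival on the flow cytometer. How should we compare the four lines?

Most of you will want to divide by a control plasmid. But in these knockout cells, normal exon 1 costs about as much viability as the expanded form, although wild-type cells tolerate both. Expanded over normal therefore comes out near one in the dying line and in the healthy line. Could we use mCherry instead? It spares the untransduced knockout, but it is toxic once that knockout carries the empty GFP vector, and cells with SerpinB2 restored tolerate it. Divide by it and you cancel the shared killing, along with its rescue.

So give every line a set of wells with transfection reagent and no DNA. That is the decision that matters most. In the other wells of your 6-well plates, lipofect 200 ng of plasmid each. At 48 hours, pool floating and attached cells and measure dye exclusion. Confirm that transfection efficiencies are similar and high enough to reveal a loss, because untransfected cells dilute it.

Now divide each construct's viability by the reagent-only viability of the same line. Do this for the controls too, and look at them first. You pay a price, since this baseline lacks DNA and cannot be gated on mCherry, so score all cells in every well.

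Why would a control kill? Perhaps cells without SerpinB2 handle extra protein badly, or perhaps they are sensitive to transfected DNA. Our calculation works either way and cannot tell you which. To pursue that, add wells with an equal amount of matched, equally pure promoterless plasmid. If only the expressing plasmid harms cells, try weaker expression. If both do, measure expression toxicity against the promoterless one.

Keep expanded over normal, at similar expression, for asking what the expansion adds within one line. For our four-line comparison, plot all three constructs against each line's own reagent-only wells.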